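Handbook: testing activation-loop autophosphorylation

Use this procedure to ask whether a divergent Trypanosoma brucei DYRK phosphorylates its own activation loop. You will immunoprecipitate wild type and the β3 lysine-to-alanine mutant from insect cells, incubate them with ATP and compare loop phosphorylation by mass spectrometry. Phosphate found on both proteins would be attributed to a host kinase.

1. Measure the mutant's activity first. In one such T. brucei DYRK, it remains about half active on a generic substrate despite its knockout-like phenotype, so shared phosphate cannot exclude autophosphorylation.
2. Assay mutant, wild type and a mock purification at your planned ATP concentration. Match enzymes by blot and stay in the linear range, so that signals are comparable.
3. If the mutant clearly exceeds mock, reassay it freshly purified alongside catalytic-aspartate and activation-loop mutants, which may be less active.
4. Choose a well-expressed mutant near mock, far below wild type, that retains the loop's phosphorylation site.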